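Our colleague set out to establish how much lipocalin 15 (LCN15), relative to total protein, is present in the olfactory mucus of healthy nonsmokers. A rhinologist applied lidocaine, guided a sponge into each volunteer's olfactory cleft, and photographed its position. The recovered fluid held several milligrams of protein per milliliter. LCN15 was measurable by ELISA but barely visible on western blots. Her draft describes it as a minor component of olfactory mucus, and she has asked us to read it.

The conclusion is premature because nothing yet shows that the fluid is mainly olfactory mucus. The photographs establish where the sponge sat, and respiratory mucus would yield just about as much protein. Olfactory mucosa, whose Bowman's glands make LCN15, occurs in patches deep within a narrow space. Her sponges probably filled mostly from the surrounding respiratory lining, inflating the denominator.

The revision that matters most is to collect again by small head-down lavage, which lets saline settle into the cleft. She should expect far more dilute fluid with around tenfold more LCN15 per microgram of protein.

Each volunteer should kneel face down and rest their forehead on the floor. She should instill 1 mL of saline at 37°C into one nostril, have them stay there for one minute, and catch the outflow in a tube as they stand. The tube must be frozen at once in liquid nitrogen and kept at −80°C. A seated or larger rinse cannot be assumed to work equally well. She also needs a respiratory reference from each person, taken with a sponge left in the nostril for ten minutes.

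For both samples, she should divide LCN15 concentration by total protein concentration, which removes the effect of added saline. Reasonable starting loads are 2.5 µg/mL of total protein for ELISA and 2 µg per western lane, refined by serial dilution.

Dividing the lavage ratio by the reference ratio then gives enrichment, the evidence of origin that her draft lacks. It should run to several tens, and a low value calls first for a check of posture. She should also report results by age, since older adults can have lower ratios despite normal smell.

Support for lavage is limited to this one protein, and the explanation is untested. Plasma leakage or LCN15 sticking to the sponge could also play a part. She can verify the advantage by using both methods in opposite nostrils and comparing enrichment.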